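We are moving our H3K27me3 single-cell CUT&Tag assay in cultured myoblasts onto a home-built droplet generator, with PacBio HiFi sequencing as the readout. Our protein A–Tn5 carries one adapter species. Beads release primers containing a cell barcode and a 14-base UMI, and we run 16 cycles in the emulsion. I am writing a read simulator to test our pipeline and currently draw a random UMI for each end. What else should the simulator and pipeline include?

Change the independent draws first. They produce virtually no matching ends, whereas most of your real dual-barcode reads should match. With one adapter species, a strand can close on itself, and its untagged end probably uses its own barcode and UMI as a template. Antibody tethering and HiFi sequencing do not remove that opportunity, and you should not expect 16 cycles to erase the copies.

Start by giving 80% of simulated dual-barcode molecules one UMI, reverse-complemented at the far end. Give the remainder two independent UMIs, include single-barcode molecules, and add sequencing errors last. That percentage is only a starting guess for your device, so replace it after a pilot.

The pipeline should preserve all three classes. Have it orient the tags, reconcile cell barcodes, and separate out conflicts. Call UMI matches at an edit distance rarely reached by within-cell shuffling, and correct one UMI from the other only in those reads. Remove duplicates using cell identity and insertion positions. In the pilot, confirm that matched reads contain one copy of the insert.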